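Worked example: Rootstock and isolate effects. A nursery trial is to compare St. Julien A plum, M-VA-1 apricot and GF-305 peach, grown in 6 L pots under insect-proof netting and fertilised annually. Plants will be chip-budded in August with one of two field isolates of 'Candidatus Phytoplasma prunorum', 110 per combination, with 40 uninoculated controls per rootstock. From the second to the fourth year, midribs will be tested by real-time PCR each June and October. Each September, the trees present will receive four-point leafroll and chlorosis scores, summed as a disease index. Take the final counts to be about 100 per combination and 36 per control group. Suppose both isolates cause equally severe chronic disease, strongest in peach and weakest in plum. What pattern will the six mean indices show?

The obvious expectation is three pairs of means, ranked by rootstock, with little difference between isolates. Because only the trees present are scored, deaths among the sickest could undo this by making a susceptible rootstock look tolerant. That would require substantial extra losses in its inoculated groups. Here, however, every combination loses about 10 of 110 trees, or 9%, while the controls lose 4 of 40, or 10%. Such even losses point to ordinary nursery attrition and give no sign of selective killing. The expected pattern therefore holds: the two peach means will be highest, the two apricot means intermediate and the two plum means lowest, with isolates differing only by sampling variation.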